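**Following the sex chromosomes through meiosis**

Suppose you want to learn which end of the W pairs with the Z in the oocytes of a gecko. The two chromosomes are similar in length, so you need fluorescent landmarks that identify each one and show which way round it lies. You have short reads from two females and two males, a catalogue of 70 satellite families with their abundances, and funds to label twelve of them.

Read counts sum a satellite's copies over all chromosomes and carry no record of position. The normalized female/male ratio is therefore R = (A_female + Z + W)/(A_male + 2Z), with A the autosomal total. A large A hides a W block. A family lying at the tip of Z and beside the W centromere, an excellent pairing landmark, may score exactly 1. Conversely, autosomal variation between individuals can create the top ratio and a large absolute excess.

Reserve at least six probes, then, for families chosen without regard to R. Begin with those on relatives' sex chromosomes, continue with those sharing a RepeatExplorer supercluster with ribosomal DNA, and finish with clearly tandem families, both the most abundant and those around 0.1–0.25% of the genome.

Spend the others on families with R ≥ 2, no male reads or R < 0.75, in descending abundance for each direction. Retain rare female-biased families, which may mark W alone.

These proportions are judgments drawn from few species. Before interpreting pairing, confirm the patterns in several animals per sex and orient the arms by two-color FISH.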